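An antibody assay for Gag, the structural protein of HIV, is meant to report how many particles cells release. Yet a drug that blocks assembly can raise the reading while particles all but vanish. Loose Gag probably leaves the cells, and the antibody counts it anyway.

Environmental microbiologists use nitrite to follow the breakdown of benzene by nitrate-breathing communities. In very dilute cultures, nitrite can appear with the benzene still untouched, probably because bystanders consume medium additives first. The chemistry is unrelated, but in each case a second source feeds the signal and the first gets the credit.

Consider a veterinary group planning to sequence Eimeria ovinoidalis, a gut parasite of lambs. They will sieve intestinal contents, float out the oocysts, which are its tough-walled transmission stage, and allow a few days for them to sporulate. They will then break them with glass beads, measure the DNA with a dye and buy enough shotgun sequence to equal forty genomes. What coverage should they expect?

Forty assumes that all the DNA is the parasite's. The dye, like the antibody, accepts more than the intended target, and gut bacteria may supply signal much as the bystanders supply nitrite. With sheep DNA added, true coverage could be a small fraction of the forecast.

In the chicken parasite E. tenella, freshly cleaned oocysts can give well under 1× from 15 million reads. About five weeks of storage raises that some fortyfold, mostly after sporulation and without a meaningful cost in organellar reads. Contaminating DNA probably decays. Evidence is limited even there, so for the lamb parasite this is a suspicion to test.

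The group should keep the oocysts agitated in 2% potassium dichromate at about 21°C, allow five weeks, and extract a small washed aliquot weekly. If storage helps, qPCR should show rising parasite nuclear copies per nanogram. They should extract the rest at the plateau and forecast coverage from the fraction of pilot reads belonging to the parasite's nuclear genome.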